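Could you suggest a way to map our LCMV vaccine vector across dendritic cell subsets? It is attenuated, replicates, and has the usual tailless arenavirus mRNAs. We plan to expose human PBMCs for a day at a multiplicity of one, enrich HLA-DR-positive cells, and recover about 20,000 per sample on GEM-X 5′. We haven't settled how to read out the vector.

Most people would fret about having too few dendritic cells, but enrichment at that scale should give you workable numbers. Think instead about whether a target without the expected binding site is really invisible. Primers can anneal imperfectly in unplanned places, so an assay may collect more than its description promises.

For you, that means resisting the inference that no poly(A) tail means no oligo-dT capture. You would be predicting an empty result where there is plenty of signal, and paying to fix it.

The ordinary 5′ kit detects this vector well, perhaps through internal priming, although nobody has established that. Expect roughly a third of monocytes to be positive, and between a sixth and a third of cells in the dendritic subsets. Leave the primer alone, and aim for 30,000 reads per cell or more. Make your change in the reference, by adding NP, GP, L, Z and your transgene as annotated coding sequences. Include a mock, which should be negative, and check exposed samples' empty droplets for ambient vector RNA. Then divide vector-positive cells by total cells within each subset and donor.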